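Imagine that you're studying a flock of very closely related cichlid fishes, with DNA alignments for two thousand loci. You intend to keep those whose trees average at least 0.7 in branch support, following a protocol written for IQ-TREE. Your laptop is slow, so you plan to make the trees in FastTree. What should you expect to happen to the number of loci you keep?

Support values from different programs aren't interchangeable. In nucleotide trees of closely related bacteria, FastTree can score so much higher that a filter keeping half the loci keeps about ninety percent. Your fishes might do likewise, so you'd have to check.

Before switching, score 30–50 loci both ways, divide IQ-TREE's values by 100, and see whether the same loci pass. Unless they do, keep IQ-TREE with ModelFinder, fast mode and SH-aLRT. And since a filter that passes everything achieves nothing, always count what fraction survives.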